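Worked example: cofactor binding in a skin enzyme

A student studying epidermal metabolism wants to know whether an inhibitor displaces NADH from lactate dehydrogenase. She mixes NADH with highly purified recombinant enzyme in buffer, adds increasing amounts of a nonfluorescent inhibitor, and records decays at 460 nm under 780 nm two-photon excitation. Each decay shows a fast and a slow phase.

Before assigning decay components, consider which emitters the sample contains. In epidermal cells, keratin fluoresces alongside NADH with a lifetime near 1.5 ns and can be mistaken for the bound cofactor, particularly at excitation wavelengths of about 780–810 nm. This sample consists of purified enzyme, cofactor, and inhibitor in buffer. Keratin is absent, and the conventional assignment holds at the wavelength already chosen.

The student should model each decay as a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the instrument response. A solution of NADH alone provides the free lifetime, approximately 0.4 ns, and the slower phase represents enzyme-bound NADH. Temperature, pH, and the concentrations of enzyme and cofactor should stay constant across the series.

After checking the residuals, she plots the bound amplitude fraction, a₂/(a₁ + a₂), against inhibitor concentration. Displacement appears as a fall in this fraction and a corresponding rise in the free-to-bound ratio, a₁/a₂. She should let τ₂ vary during fitting, since an inhibitor that binds beside NADH may change its lifetime without releasing it.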